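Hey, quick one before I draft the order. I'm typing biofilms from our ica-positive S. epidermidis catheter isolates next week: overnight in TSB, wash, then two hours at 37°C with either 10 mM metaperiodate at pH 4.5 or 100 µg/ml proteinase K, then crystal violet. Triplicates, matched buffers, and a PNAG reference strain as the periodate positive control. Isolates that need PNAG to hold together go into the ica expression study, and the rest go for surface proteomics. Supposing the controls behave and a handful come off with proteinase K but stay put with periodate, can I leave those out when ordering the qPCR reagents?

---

Leaving them out assumes that a biofilm which needs PNAG will always come off with periodate. Matched buffers take care of the acidic pH, and triplicates should cover uneven washing, so what matters is what the oxidation does to the polymer.

Periodate cleaves between neighbouring hydroxyls, which in acetylated PNAG sit on carbons 3 and 4. But the chain is linked 1,6, so its backbone runs through carbon 1, the ring oxygen, and carbons 5 and 6. You can therefore open the rings without cutting the chain. The resulting aldehydes could even react with amines on nearby proteins or deacetylated residues and help hold things in place. A dense biofilm also consumes reagent as it diffuses inward, although 10 mM is generous enough that I'd worry more about the chemistry. Your reference strain coming off shows that the periodate works, but a thicker or differently built clinical matrix could be oxidized and still stay attached, though results differ between labs and some see no such resistance.

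Does the proteinase result rescue the call? It shows that protein is needed, but that protein could be anchoring the film to the plastic or working alongside PNAG. Some ica-positive isolates really do make protein biofilms without PNAG, and yours may be among them, but one needing both could give exactly the same pattern.

So no, I'd order enough qPCR reagents to include that handful. I'm fairly sure the pattern cannot exclude PNAG dependence, though I can't say how many it would misassign. Add a dispersin B treatment with its own buffer control, since that enzyme hydrolyses the PNAG backbone, and let it decide the sorting. Isolates it detaches belong in the ica study even if proteinase K also removes them, and those that resist it while the reference disperses can go to proteomics.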